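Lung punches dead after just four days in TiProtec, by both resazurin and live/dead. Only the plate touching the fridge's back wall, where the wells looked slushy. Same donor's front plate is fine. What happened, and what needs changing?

The punches almost certainly froze. The back wall of many fridges contains the cooling element and can drop well below zero while the display reads 4 °C. Slush means ice formed in the wells, and TiProtec protects against chilling but not freezing, so ice crystals and concentrated salts would have destroyed the cell membranes. The healthy front plate effectively clears the donor tissue and your preparation.

Discard the frozen punches, as they won't recover. You can carry on with the front plate, but test a few punches from anything else stored near the back before using it. Replace any TiProtec stock that froze, too.

From now on, keep plates on a middle shelf, 5 to 10 cm clear of the walls and away from the cold air outlet and door. Seal them and put them in a lidded box alongside a couple of bottles of refrigerated water to damp temperature swings. An empty tube rack behind the box will stop anyone from pushing it against the wall.

Before the next tissue arrives, put a logger or min/max probe in a small tube of water at the new position and record for 48 hours, ideally with a second probe at the old spot to confirm the cause. Aim for about 4 °C, with no dips below 2 °C. The minimum matters more than the average, because small wells can freeze during a single cooling cycle. Check the readings before adjusting the thermostat, or you may leave the front too warm.

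If the middle shelf also gets too cold, raise the setting slightly and log again. If it can't hold 2 to 8 °C, move to a fan-circulated laboratory fridge or a monitored cold room. Splitting each donor between two fridges is cheap insurance in the meantime.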